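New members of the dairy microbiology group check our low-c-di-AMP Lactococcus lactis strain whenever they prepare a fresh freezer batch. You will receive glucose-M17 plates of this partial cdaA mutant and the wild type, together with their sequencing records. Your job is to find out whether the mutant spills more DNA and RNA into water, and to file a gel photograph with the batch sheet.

1. Raise static glucose-M17 starters at 30°C, because this medium maintains the mutant well.
2. **Switch both strains to unsalted glucose-yeast extract broth.** This matters most, since harvesting from glucose-M17, heart infusion or salted medium can conceal fragility. One liter takes 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4. Inoculate 1:100 to minimize carryover.
3. Include mutant controls with 0.05-0.2 M NaCl, whose protection should persist through washing.
4. Pellet 1.5 mL at OD600 0.5, so that biomass matches.
5. Remove residual broth with 0.1 M potassium phosphate (pH 6.5) containing 10 mM MgSO4, followed by a tenfold dilution. Keep both washes to detect premature lysis.
6. Shock with 100 µL water. Within a minute, spin at 17,000 × g for 3 minutes to remove intact cells.
7. Run 20 µL, expecting the brightest bands from the unsalted mutant.

This check is qualitative and little tested across strains. If it is blank, inspect the washes and compare other broths before rejecting a batch.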